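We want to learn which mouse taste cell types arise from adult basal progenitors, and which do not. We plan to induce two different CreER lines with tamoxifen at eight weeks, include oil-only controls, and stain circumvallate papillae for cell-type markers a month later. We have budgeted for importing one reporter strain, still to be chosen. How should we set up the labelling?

**Best answer.** Most people would worry about recombination without tamoxifen, but your oil-only animals will measure that.

I would look at the single import, which makes both experiments depend on one component. When that component fails, the results go wrong together. Cell biologists face this when timing export of several cargoes freed from the same tether: a delay after starvation might reflect slow release, however many cargoes show it.

For you, a reporter that recombines poorly in adults, or is undetectable in one taste cell type, would shrink both lineages. You might then propose a separate progenitor that doesn't exist.

That is only a suspicion in the tongue, but there is a nearby precedent. CAG-CAT-EGFP can leave postnatal olfactory receptor neurons blank among labelled neighbours with either P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ labels a subset. Results vary among labs, so check your own tissue.

Budget for two reporters differing in locus and promoter, including a ROSA26-targeted one. Cross each to a germline Cre, and count labelled cells among marker-positive cells of every type at twelve weeks. Separately, induce a ubiquitous CreER at eight weeks to test adult recombination. Use antibody detection, with thresholds from Cre-negative tissue, and interpret missing label only where both controls approach complete labelling.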